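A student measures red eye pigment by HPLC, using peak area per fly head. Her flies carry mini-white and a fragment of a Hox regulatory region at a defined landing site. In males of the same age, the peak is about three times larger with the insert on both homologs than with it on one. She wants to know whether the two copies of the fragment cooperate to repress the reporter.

**Does the tripling rule out pairing-sensitive silencing?**

No. At some sites, homozygosity raises pigment from mini-white alone far beyond twofold, whichever instrument measures it. A tripling may fall well short of that baseline.

**What else should she run on the column?**

She needs extracts from heterozygous and homozygous males of the same age carrying the fragment-free reporter at that site.

**How does she reach an answer?**

She divides the test heterozygote/homozygote peak ratio by the control's. Values clearly above 1 indicate pairing-sensitive silencing. Were the control to rise ninefold, she would get (1/3)/(1/9) = 3.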